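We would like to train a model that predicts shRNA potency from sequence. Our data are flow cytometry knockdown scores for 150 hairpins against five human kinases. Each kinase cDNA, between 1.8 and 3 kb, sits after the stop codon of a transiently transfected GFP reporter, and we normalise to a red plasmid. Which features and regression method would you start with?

Your training scores need attention before any fitting. Kilobases of target behind GFP can mask real activity, especially at sites remote from the junction. A model could learn to penalise good sequences simply because of where they sat.

1. Graph score against junction distance for each kinase. A downward trend is a warning, although a flat one cannot exclude general underestimation.
2. Remeasure using separate 400–650 bp pieces of each cDNA, inserted in sense just after the stop codon of the same GFP vector. Match each hairpin to its piece, keep the red plasmid, and include empty-vector and non-targeting wells for every piece.
3. Read at 48 hours. For each colour, multiply percent positive by geometric mean intensity and divide by the matching empty-vector value. Train on 100 × (1 − green ratio/red ratio), flagging red ratios far from one.

Do not substitute a distance correction for remeasurement, because the relationship is too noisy. The effect has not been widely characterised, so check some new scores against endogenous kinase mRNA before choosing features.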